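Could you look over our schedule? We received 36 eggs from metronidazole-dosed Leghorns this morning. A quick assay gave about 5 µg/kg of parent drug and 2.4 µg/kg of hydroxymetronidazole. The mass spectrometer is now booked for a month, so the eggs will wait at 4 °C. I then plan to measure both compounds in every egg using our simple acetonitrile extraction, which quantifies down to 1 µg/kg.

Homogenise the eggs individually today and freeze single-use portions at −20 °C. Both compounds should then last the month, and your simple extraction will do.

In the refrigerator, plan on only 5 × 0.40 = 2 µg/kg of parent and 2.4 × 0.25 = 0.6 µg/kg of metabolite remaining, the latter below your limit. If you cannot freeze them, validate a solid-phase extraction with concentration, calibrated from about 0.2 to 10 µg/kg. Those multipliers are rough, so check them by reassaying stored portions of this morning's sample.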